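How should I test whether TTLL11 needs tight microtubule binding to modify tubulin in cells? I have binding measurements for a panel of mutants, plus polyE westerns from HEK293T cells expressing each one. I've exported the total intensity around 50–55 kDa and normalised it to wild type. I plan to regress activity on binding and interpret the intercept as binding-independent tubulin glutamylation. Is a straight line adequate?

Each intensity you exported sums the glutamate chains on every protein in that size range. In your system, that includes α-tubulin, β-tubulin and an unidentified TTLL11 substrate between them, which stays modified in binding mutants.

That alone could create your intercept. If the middle band provides a fraction f of wild-type signal and remains constant, true activity r appears as f + (1 − f)r. You would read f even with no tubulin modification. Subtracting a dead-enzyme lane won't help, since active TTLL11 generates the band.

Remeasure before fitting anything. Resolve the tubulins, identify each with its own antibody, and box the three bands separately. Don't assume the next band under α is β. Define R as β polyE over total tubulin, then plot (R_mutant − R_empty)/(R_wild-type − R_empty) against binding for comparably expressed variants. Choose your model from that plot.

The evidence for the middle band is qualitative, so check how constant it is across your lanes. If an intercept remains, test it with purified enzyme and microtubules.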